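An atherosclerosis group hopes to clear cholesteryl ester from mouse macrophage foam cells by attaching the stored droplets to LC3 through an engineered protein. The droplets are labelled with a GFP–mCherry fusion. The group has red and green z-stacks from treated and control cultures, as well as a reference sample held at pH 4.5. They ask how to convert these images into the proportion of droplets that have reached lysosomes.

Start with N droplets, of which L lie inside lysosomes. Counting red droplets gives L only if lysosomes reliably quench GFP. Yet lysosomes forced to take up lipid can become less acidic, so treatment may hide its own effect. The pH 4.5 reference shows that GFP can be quenched, but says nothing about whether loaded lysosomes quench it.

Suppose a share s of the enclosed droplets looks red, as does a share b of the others. The red count is then sL + b(N − L). Divide by N, call the resulting proportion p, and rearrange:

L/N = (p − b)/(s − b).

To obtain p, outline droplets on red plus green intensity and take the background-corrected mCherry/GFP ratio. Define red as exceeding the 99th percentile in neutralized macrophages, keep that boundary for all samples, and display the histograms. The control should express equal amounts of a protein that targets droplets but cannot bind LC3, because targeting alone may alter storage.

The decisive term is s, which cannot be borrowed from controls. In each culture, add spectrally distinct labels for LAMP1 and neutral lipid, and identify droplets surrounded by LAMP1 in all three dimensions. Their red share is s, and the red share of free droplets is b. LysoTracker would overlook the same weakly acidic compartments. If s barely exceeds b, report enclosure itself. A calibration from pH 4.5 to 7.5 lets you compare acidity around enclosed droplets.

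Finally, L omits anything already expelled. Stain intact cells for surface LAMP1, and assay cellular and released triglyceride, adding cholesteryl ester here, after roughly six serum-free hours. Increases that depend on TRPML1 or SYT7 support lysosomal exocytosis, making L/N a measure of present residence only.

This reasoning rests largely on tethering in cell lines with uncalibrated dyes. Should s prove uniformly high in foam cells, the red count is adequate.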